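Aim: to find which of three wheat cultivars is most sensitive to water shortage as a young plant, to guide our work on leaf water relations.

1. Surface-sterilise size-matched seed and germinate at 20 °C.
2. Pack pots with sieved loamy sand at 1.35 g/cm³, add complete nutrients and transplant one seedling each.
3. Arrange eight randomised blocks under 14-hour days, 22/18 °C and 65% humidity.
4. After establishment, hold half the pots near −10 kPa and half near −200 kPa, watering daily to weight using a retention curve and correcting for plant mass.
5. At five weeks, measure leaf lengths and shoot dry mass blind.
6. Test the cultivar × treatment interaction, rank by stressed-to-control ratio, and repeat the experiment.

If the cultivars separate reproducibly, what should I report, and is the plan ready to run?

Let's start with what drying does to this soil. We want the treatment to change water supply and little else. Poor aeration in the controls is unlikely, because loamy sand at this density has roughly half its volume as pores and drains well by −10 kPa. Complete nutrients make deficiency less likely, although drying slows their delivery. Plant mass is corrected for, and the ratios allow for differences in vigour.

Watering to weight assumes that added water spreads through the pot. Loamy sand near −200 kPa conducts water extremely slowly, so each daily dose may wet a shallow layer and leave the rest drier. Its retention curve is also nearly flat there, so small weighing errors mean large errors in potential. We would still impose a shortage, but root placement could influence which cultivar suffers most.

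Then we have to ask whether the soil stays equally penetrable. Suction pulls grains together, and roots meeting stronger soil can slow leaf growth even when the leaves have enough water. Fairly loose, sandy packing limits this risk, but the fine particles may still stiffen it appreciably. A cultivar sensitive to hard soil would then look sensitive to water shortage. Leaf length and shoot mass cannot separate these causes, and repeating the experiment would reproduce the ambiguity. That matters when we are choosing material for work on leaf water relations.

I would make two additions before running it. First, we should put spare planted pots through both regimes and measure water potential and penetration resistance by depth. Second, if the dry soil is appreciably stronger, we should add a moist, adequately aerated treatment packed to similar resistance. I am fairly confident that uneven wetting is a real risk, and less sure that strength would alter the ranking. We should report reproducible separation as differing shoot growth sensitivity to this soil drying regime, attributing it to water shortage only if soil strength fails to explain it.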